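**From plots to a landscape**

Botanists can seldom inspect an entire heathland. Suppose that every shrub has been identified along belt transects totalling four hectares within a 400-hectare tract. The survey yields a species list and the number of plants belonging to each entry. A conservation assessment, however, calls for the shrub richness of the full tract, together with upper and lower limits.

Where abundances fit a logseries, obtain α from s = α ln(1 + n/α), for s species and n plants. With surveyed area a and tract area A, put ω = aα/n; richness is S = α ln(1 + A/ω).

Fisher's count variance saturates at α ln 2 however little ground was covered. For a 1% survey, its limits need to be about three to five times wider. Calculate them as S ± 1.96√V, where

V ≈ U + (U/α − X + x)² × α/(s/α − x),

U = S − s, x = a/(a + ω) and X = A/(A + ω). These limits make no allowance for patchiness or a wrong abundance model.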